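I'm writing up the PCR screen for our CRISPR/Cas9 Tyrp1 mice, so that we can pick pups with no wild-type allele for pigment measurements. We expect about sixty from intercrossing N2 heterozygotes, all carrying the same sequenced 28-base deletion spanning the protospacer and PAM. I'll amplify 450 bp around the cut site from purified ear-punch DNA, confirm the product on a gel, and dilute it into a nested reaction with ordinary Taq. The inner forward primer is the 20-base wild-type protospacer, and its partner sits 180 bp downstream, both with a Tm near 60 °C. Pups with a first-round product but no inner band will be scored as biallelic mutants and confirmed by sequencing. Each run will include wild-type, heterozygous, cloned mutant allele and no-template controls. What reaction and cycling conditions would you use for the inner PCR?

Your deletion removes the whole binding site of the inner forward primer, which makes this an easy PCR. A protospacer primer can mislead in founders, where a small indel may leave enough sequence to prime and mosaicism blurs the result. Your pups inherit one sequenced allele lacking all twenty bases, so neither problem applies, and you have no need for touchdown cycling or a specially discriminating polymerase.

The nested format matters more, because the template is already abundant. Too much input or too many cycles could turn a trace of wild-type DNA into a band and make you discard a true mutant. Carried-over outer forward primer could also pair with the inner reverse on either allele, although with the cut site near the middle of your amplicon, that product would run well above the diagnostic band. Dilution and a short programme should keep both faint or absent. The opposite error, calling a heterozygote mutant because its reaction failed, is already covered by your first-round gel, heterozygous control and confirmatory sequencing.

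I would use a 25 µL reaction containing standard Taq buffer at 1×, 1.5 mM magnesium chloride in total, 200 µM of each dNTP, 0.2 µM of each inner primer and 0.625 units of Taq. For template, add 1 µL of first-round product diluted 1:1,000 in water. If the first-round band is clearly visible, that should supply tens of millions of copies, so few cycles are needed.

Denature at 95 °C for two minutes, then run 18 cycles of 95 °C for 20 seconds, 57 °C for 20 seconds and 72 °C for 20 seconds, finishing with two minutes at 72 °C. Run 5 to 10 µL on a 2 percent agarose gel beside a 100 bp ladder.

I would expect a strong band of roughly 180 to 200 bp from wild-type and heterozygous pups, and none at that size from the cloned mutant allele, the no-template control or about fifteen of your sixty pups. I am confident the design suits this cross, so go ahead and write it up with those conditions.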